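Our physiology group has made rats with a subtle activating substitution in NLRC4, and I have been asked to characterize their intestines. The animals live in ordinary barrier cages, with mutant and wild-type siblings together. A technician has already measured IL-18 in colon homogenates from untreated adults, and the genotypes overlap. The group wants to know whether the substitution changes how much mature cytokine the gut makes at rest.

What else is driving IL-18 in these colons? In mice, resident bacteria induce enough to cover up a mildly overactive inflammasome, and sibling controls carry that same background. I can't call these rats negative yet. The mouse evidence is thin, and applying it to rats is an assumption I must test.

I need mutant and wild-type rats raised germ-free, plus both genotypes in barrier cages, matched for age and sex. If the reasoning transfers, germ-free wild types will have very little IL-18, leaving any microbe-independent mutant production exposed. Antibiotics leave bacteria behind and aren't a validated shortcut. Since rederivation takes months, I'll look for raised serum IL-18 to support the request.

At harvest, I'll measure whole ileum and colon in one batch, normalize to total protein, and blot one rat per lane for cleaved IL-18. My first check is whether removing microbes lowered the wild-type signal. Next I'll subtract the barrier genotype difference from the germ-free difference and put a confidence interval on it. Keeping the barrier rats also allows for an effect that requires bacteria.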